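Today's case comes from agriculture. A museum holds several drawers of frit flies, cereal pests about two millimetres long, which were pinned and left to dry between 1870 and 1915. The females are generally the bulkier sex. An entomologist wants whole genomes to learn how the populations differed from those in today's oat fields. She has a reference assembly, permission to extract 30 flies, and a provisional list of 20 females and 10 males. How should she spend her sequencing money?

First, rewrite the list in favour of the smaller males wherever either sex will do. In tiny dried insects, preservation seems to outweigh the amount of tissue, perhaps because a bulky body stays moist and rots for longer. Decades in the same drawer cannot reverse that. A milligram of fly can be plenty. The cost is that an XY male gives her one X, at half depth.

Second, put most of the reserve behind the remaining females. Multiply each sex's count by its expected weak fraction and add. Try one third to one half for females and, as a precaution, one tenth for males. Her original list predicts eight to eleven weak libraries. Six females and 24 males predict about five.

Third, soak each fly whole in lysis buffer with proteinase K for two hours at 56°C, without shaking. Inserts will be around 50 bp, so paired 50 bp reads are enough.

Fourth, run everything shallowly and redistribute reads according to insert length, mapped fraction and duplication. Insert length tells you more about eventual breadth than depth.

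Fifth, after the full run, flag anything under 10× depth or 80% breadth. Buy more reads where unique molecules remain. If a genome is still weak, take the most frequent base at each site and count one allele, which usually keeps it usable.

Then come the checks. X depth over autosomal depth should be about 1 in females and 0.5 in males. Look also at variants found in just one genome. If they are richer in A and T than in modern frit flies, suspect deamination and drop them from analyses sensitive to rare alleles.

Remember that this expectation rests on limited Drosophila evidence, with mixed results between labs, and the drying explanation is untested. She should compare autosomal quality between sexes within each collection, and should not extend the rule to loose legs, much bigger insects, or frozen, ethanol-stored or quickly dried material.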